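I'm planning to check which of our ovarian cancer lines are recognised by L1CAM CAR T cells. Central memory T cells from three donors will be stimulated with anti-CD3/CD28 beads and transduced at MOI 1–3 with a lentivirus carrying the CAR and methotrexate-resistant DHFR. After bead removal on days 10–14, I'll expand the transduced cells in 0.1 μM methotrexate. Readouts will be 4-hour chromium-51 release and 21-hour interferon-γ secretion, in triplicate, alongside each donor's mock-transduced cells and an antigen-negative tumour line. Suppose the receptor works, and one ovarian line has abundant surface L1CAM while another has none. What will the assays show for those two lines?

A CAR binds its antigen directly on the target surface, without needing HLA presentation. Binding triggers release of perforin and granzymes, which frees chromium from labelled targets within a few hours, and induces interferon-γ, which accumulates overnight. Methotrexate enriches cells expressing the resistant DHFR, so even with modest initial transduction, the expanded product should be largely CAR-positive. Both readouts should then follow whether the target displays L1CAM.

Selection and expansion could leave the CAR product with a different CD4:CD8 ratio from the mock cells. To mislead you, that difference would have to produce killing and cytokine release that looked antigen-specific. However, neither subset responds much in these short assays without a recognition signal, and the same CAR preparation is used against every target. Any general increase in background would also appear against your antigen-negative control line. The subset balance may affect the size of the response, especially four-hour lysis, but it will not change which ovarian line is recognised.

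The L1CAM-rich line should show clear specific lysis that rises with the effector-to-target ratio, plausibly reaching several tens of percent at the higher ratios. It should also induce interferon-γ far above background, roughly in the high hundreds to thousands of pg/mL, depending on cell numbers and volume. Mock cells should give little lysis or cytokine against that same line.

The L1CAM-negative ovarian line should resemble your antigen-negative control, with lysis and interferon-γ at or near mock levels. The three donors will probably differ in magnitude, but each should show the same distinction between the two lines.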